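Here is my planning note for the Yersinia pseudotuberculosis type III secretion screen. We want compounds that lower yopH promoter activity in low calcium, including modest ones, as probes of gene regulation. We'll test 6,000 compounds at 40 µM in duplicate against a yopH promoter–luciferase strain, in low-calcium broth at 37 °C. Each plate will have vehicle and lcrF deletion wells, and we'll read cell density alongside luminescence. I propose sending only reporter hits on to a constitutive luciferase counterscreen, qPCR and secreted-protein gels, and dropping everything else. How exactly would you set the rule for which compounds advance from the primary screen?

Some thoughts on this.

The usual rule would advance wells with reduced luminescence and use density only to reject toxic compounds. That assumes a true inhibitor leaves growth unchanged. In low calcium at 37 °C, however, Yersinia restricts its growth when type III secretion is fully induced, and turning the system down relieves that restriction. A compound that halves promoter output per cell while allowing twice as many cells would give the same total light as vehicle. Modest inhibitors are therefore at real risk of being discarded, even while the nearly dark lcrF deletion wells make the assay look excellent.

Other errors matter less. Luciferase inhibitors and metabolic poisons will be caught by the counterscreen and qPCR, and duplicates limit random noise. None of those steps can recover a compound already dropped, so the primary rule must account for growth rescue. Its size will depend on inoculum and incubation time, and the density gap between deletion and vehicle wells will show it directly.

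Each well should thus be scored as the logarithm of background-subtracted luminescence divided by blank-subtracted density, centered on the plate's vehicle median. Variability can be estimated from the scaled median absolute deviation of vehicle wells. A fixed 50% cutoff would defeat the aim of finding weak probes.

A compound should advance if its light per unit density averages at least three robust standard deviations below vehicle, with both replicates at least two below, regardless of raw luminescence. Because growing and arrested cells may support luciferase output differently, compounds that raise density by three standard deviations in both replicates should also advance, for qPCR to settle. Wells below roughly 70% of vehicle density can be set aside as probably toxic. These thresholds are judgment calls, but the case against requiring a fall in total light is strong.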